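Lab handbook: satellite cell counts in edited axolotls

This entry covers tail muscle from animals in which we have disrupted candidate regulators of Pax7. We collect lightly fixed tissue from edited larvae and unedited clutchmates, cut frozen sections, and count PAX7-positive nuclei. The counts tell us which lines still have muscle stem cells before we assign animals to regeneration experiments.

These counts arise when antibody signal lifts a nucleus above background, so they depend on protein per cell as well as cell number. An edit that lowers PAX7 can make a populated muscle look empty while clutchmates stain perfectly. Always choose the staining conditions on edited tissue.

1. Cut adjacent 10–12 µm sections, rehydrate in PBS, and confirm muscle with myosin on one. Sections without muscle cannot test sensitivity.
2. Assign edited sections to citrate alone, acetone alone or both, each with a no-primary control. This comparison matters most. Evidence for acetone is thin and comes from mice, and whether it should replace citrate is unknown.
3. For citrate, heat at pH 6 and 95°C for 15 minutes, then cool for 20 minutes. This exposes epitopes masked by fixation.
4. For acetone, immerse at −20°C for 10 minutes, then air-dry for 10 minutes, after citrate if combining them. This may reveal weak nuclei that citrate and Triton miss, although it can harm epitopes and fluorescent reporters.
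5. Block in 5% horse serum with 0.5% Triton for 1–3 hours at room temperature to limit background.
6. Apply primary overnight at 4°C and secondary for 45–60 minutes at room temperature. Keep times equal so that treatments are comparable.
7. Select the clearest specific nuclear signal in edited muscle and use that treatment for both groups, since unequal processing would bias the comparison.
8. Record cells per myosin-positive area, which allows for smaller muscles. Record intensity separately, because dimmer cells and fewer cells are different findings.
9. Before accepting a zero, detect these cells in the same line at another age or site. Also check MYOD, myogenin or a lineage label, since cells may have differentiated or lost only the marker.

Until those checks are complete, enter "no PAX7-positive cells detected under these conditions" in the line record.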